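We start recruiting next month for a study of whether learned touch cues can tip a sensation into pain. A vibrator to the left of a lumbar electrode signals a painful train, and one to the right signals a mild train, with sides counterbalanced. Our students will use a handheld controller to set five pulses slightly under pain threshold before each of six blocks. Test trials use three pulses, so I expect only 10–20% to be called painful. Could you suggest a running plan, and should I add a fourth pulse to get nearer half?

Leave the fourth pulse out. Your three-pulse train may already be too strong, with something nearer three quarters of tests hurting. A current selected on a controller can feel considerably worse when it arrives unbidden between painful shocks, enough to overwhelm both of your reductions. It takes only a handful of rating points to move most answers across the pain boundary.

Begin by anchoring ratings at −50 for nothing felt, 0 for pain threshold and +50 for the worst pain imaginable. During adjustment, keep conditions close to the real task and include vibration at a neutral position. Replace "slightly under" with an explicit target of −5 or lower for the five-pulse train. A pulse width of 0.5 ms and a separation of 5 ms are suitable. Using the resulting current, start with a single pulse for mild trials, seven for painful trials and no more than three for tests.

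Spend the time before recruitment on a realistic pilot, with the computer slipping tests unpredictably into the conditioning sequence. For each vibrator, divide the number of test ratings above zero by the number of tests. The mean of those fractions should be close to one half. If it is clearly higher, drop to two pulses or ask for −10. Neither remedy is established, so pilot the revision too, and extend the seven-pulse train if it has ceased to hurt.

Keep your between-block recalibrations, using one test stimulus for left and right cues, but expect the bias to survive them. Chart current, average rating and fraction painful across all six blocks. Students who keep raising the current may seem to be habituating, yet if their ratings also rise, they may be overcorrecting.

Finally, score learning as each student's painful fraction with the pain-paired side minus that with the safe side. Exceeding 50% does not itself show learning. The evidence for this bias is narrow and its cause unsettled, so let your own pilot decide the final settings.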